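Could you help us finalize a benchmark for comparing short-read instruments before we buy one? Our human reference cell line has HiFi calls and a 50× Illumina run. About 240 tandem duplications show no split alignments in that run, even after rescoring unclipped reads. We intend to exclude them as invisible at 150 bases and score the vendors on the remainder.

Unsupported calls arise when a junction resembles the reference or when few accurate reads cross it. For duplications the second is usual, so your exclusion could hide differences between instruments.

Assemble and verify each alternative allele from HiFi reads. Calculate the fraction of breakpoint-crossing 150-base windows that align better once the reference carries only that duplication. Also map your Illumina reads to the allele and count flawless crossings. Set aside fractions below 0.3 as uninformative. Keep the rest, flagging those at 0.5 or above with under five flawless reads, where another chemistry might do better.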